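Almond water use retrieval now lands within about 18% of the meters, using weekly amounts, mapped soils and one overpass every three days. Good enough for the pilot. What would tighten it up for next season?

My first bet is replacing the mapped soils with field-calibrated values, since errors in water holding capacity and drainage feed straight into the irrigation estimate. Fit them to winter rain and drydowns while the irrigation is off, supported by a few cores per block.

Before spending much, plot this season's errors against the meters by block and month. Steady offsets within blocks suggest soils or wetted area, while errors growing toward midsummer suggest evapotranspiration. For those, use each orchard's canopy cover from Sentinel-2, and allow for deficits at hull split and harvest.

Timing can cause both weekly scatter and a steady overestimate. Water spread evenly over the week can leave modeled soil drier than real pulses do, so the retrieval adds extra. That may not hold for your model or for drip, so run equal totals both ways and compare moisture at overpass times. Even 0.01 cm³/cm³ can matter. Keep solving for weekly amounts, but distribute them over the real sets, using controller logs or a cheap pressure switch and logger on each line. I'd do that before adding overpasses.

If drip or microsprinkler blocks consistently read low, the satellite is probably missing water under the trees. Model the wetted strip separately, or add thermal evapotranspiration estimates as a second constraint.

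Try the modeling changes on this year's data first, holding some meters back so you know any gain is real.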